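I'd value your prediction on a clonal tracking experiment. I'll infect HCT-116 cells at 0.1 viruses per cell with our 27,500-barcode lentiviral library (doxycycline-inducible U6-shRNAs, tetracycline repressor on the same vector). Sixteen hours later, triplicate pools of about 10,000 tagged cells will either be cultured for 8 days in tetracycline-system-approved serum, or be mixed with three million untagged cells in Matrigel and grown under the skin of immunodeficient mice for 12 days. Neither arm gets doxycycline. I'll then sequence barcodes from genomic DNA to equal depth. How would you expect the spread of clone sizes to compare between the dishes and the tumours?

At that infection rate, nearly every tagged cell carries one vector, and with 10,000 cells drawn from 27,500 barcodes, most barcodes mark a single founder. In dishes, HCT-116 cells divide roughly daily with similar access to nutrients, so most clones should expand, with moderate variation in size.

Could leaky shRNA expression distort that? The repressor travels on the same vector, the serum is screened for tetracyclines, and neither arm is induced. Any residual knockdown should be weak and matter for only a minority of hairpins over eight or so doublings. Both arms also carry the same library, so I'd treat the barcodes as effectively neutral for this comparison.

Under the skin, cells face a much less even start. Many die or stall in the poorly supplied Matrigel plug, while those well placed for oxygen and incoming vessels keep dividing, and those differences compound over 12 days.

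I'd expect a much wider, more skewed spread in the tumours, with many tiny or lost clones and a small minority contributing a large share of the reads.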